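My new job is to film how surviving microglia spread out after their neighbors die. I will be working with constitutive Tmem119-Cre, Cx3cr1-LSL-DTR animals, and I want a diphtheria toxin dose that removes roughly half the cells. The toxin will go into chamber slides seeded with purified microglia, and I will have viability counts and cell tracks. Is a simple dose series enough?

I would worry if I were injecting these mice, because an intraperitoneal dose that reduces microglia also takes out lung interstitial macrophages and some lung monocytes. But my cells meet the toxin after purification. No lung cells are exposed, so lung counts and a low-dose animal group would tell me nothing about these movies.

I'll run the usual concentration series, with vehicle chambers and identically treated receptor-negative microglia. Then I'll film at the concentration that kills about half the receptor-bearing cells and leaves the controls healthy.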